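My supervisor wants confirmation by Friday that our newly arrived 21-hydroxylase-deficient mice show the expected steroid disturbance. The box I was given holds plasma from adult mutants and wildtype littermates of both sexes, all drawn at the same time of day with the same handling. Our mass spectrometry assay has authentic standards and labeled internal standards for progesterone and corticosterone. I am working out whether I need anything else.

The choice of analyte would take more thought if this were urine. Mice hydroxylate progesterone extensively on its way to excretion, so I would need to look for tetrahydroprogesterone with three extra hydroxyls, which reasoning from human metabolites would miss. But these tubes contain plasma, where I can measure the accumulating precursor directly. In adult mice that is progesterone, because their adrenals lack CYP17A1, and our assay already covers it.

I will add the internal standards, extract as usual, and run the samples in random order with blanks, calibrators and quality controls. Anything above the top calibrator will be diluted and repeated. Then I will compare mutants with wildtypes within each sex, bearing in mind that the estrous cycle adds spread to female progesterone.

Progesterone will be my main readout, since I expect a rise of roughly tenfold or more, depending on the mutation. Corticosterone should fall, though less dramatically if some enzyme activity remains. The existing assay answers the question, so I will book the run.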